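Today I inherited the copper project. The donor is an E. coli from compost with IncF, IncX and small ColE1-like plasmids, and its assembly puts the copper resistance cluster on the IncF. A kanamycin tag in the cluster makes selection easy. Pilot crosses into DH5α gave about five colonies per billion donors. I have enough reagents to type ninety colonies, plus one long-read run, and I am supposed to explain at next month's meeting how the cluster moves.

My first impulse is to pick ninety DH5α colonies. But at this frequency I may be selecting fusions or transpositions, and the recipient could decide which ones I recover. I would learn a great deal about DH5α and might miss a whole route. Its recA mutation is no protection, since two recA⁻ strains can yield different products.

So I'll take thirty each from DH5α, HB101 and a marked E. coli B, splitting four independent donor cultures among them. Is thirty enough? For a 10% class, ln(0.05)/ln(0.9) rounds up to 29 independent colonies for 95% detection within that recipient. I'll spread my picks across matings and score the tag and all three replicons. Reports of recipient effects are inconsistent, so keeping three separate tallies will be my own check.

The long reads can go to representatives of each class, compared against the donor.

Structures still won't tell me which step is rare. I'll transform each product into the same plasmid-free host, then cross it into a common recipient and its original one. If transfer leaps by orders of magnitude, forming the product was probably the bottleneck. If nothing transfers, I'll suspect a helper.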